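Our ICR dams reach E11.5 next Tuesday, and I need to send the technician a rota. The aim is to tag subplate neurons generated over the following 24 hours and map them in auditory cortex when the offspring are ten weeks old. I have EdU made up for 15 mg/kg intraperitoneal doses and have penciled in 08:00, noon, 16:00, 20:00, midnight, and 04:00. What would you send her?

Ask for just four injections of 15 mg/kg, at noon on Tuesday, 18:00, midnight, and 06:00. Keeping the litters alive takes priority over catching every S phase. Dosing every four hours is tolerable a day earlier, but at your stage you should expect almost all pups to be stillborn or abandoned. Six-hour gaps permit rearing and still label about five times as densely as one injection. Exactly how many pups will survive is uncertain, so follow a first litter or two through nursing before committing the remaining dams.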